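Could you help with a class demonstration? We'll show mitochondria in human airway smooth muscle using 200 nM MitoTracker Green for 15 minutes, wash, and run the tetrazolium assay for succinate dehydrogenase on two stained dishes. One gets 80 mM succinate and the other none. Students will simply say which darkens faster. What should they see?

You are labelling an organelle and then testing it, which raises the possibility that the label changes the answer. A heme-consuming sensor, for instance, can reverse which of two bacterial strains holds more heme. Your staining can lower maximal dehydrogenase activity despite washing and an artificial electron carrier, so native same-cell rates would call for matrix-targeted GFP.

To mislead your class, though, it would have to abolish or reverse the contrast. Stained cells still have measurable succinate-dependent activity, and a slowed enzyme with substrate still outruns the blank. Expect the succinate dish to darken faster. Keep your stain, start both dishes together, and let students watch for about eight minutes.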